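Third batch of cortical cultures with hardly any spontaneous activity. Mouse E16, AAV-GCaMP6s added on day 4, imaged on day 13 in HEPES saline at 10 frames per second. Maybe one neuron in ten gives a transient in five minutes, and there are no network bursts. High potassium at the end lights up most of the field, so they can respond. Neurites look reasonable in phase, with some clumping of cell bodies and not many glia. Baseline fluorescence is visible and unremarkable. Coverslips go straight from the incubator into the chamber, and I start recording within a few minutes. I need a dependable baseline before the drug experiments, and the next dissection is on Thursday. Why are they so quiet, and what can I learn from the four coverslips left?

My best bet is immature, glia-poor networks, although the saline or transfer could be silencing them. High potassium doesn't test synapses.

I'll image two coverslips in conditioned medium at 37 °C with CO2, then after 20 minutes in warm, osmolality-matched saline containing 4 mM potassium, 2 mM calcium, 1 mM magnesium and 10 mM glucose. Activity only in medium implicates the saline, while recovery implicates temperature or settling. If they stay quiet, I'll try magnesium-free saline with 20 µM bicuculline. Bursts would mean connected but underdriven networks, and silence would suggest poor connectivity.

The other two can wait until days 18 to 21 to test maturity.

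On Thursday, I'll plate about 75,000 cells/cm² on fresh poly-D-lysine and laminin to limit clumping, omit any AraC, and add astrocytes to half.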